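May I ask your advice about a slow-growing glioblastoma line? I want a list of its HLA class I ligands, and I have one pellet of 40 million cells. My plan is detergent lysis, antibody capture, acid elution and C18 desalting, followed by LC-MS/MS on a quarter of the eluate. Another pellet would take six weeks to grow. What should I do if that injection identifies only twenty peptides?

Most people would start another culture, but your leftover eluate can still hold hundreds of identifiable peptides. C18 carries over detergents and polymers that suppress peptide ionization and compete for fragmentation. Hydrophilic interaction chromatography on polyhydroxyethyl aspartamide (PHEA) removes them, and roughly triples identifications in heavily contaminated cell-line preparations, with some variation.

Pack 10 µl of PHEA (12 or 20 µm, 200 Å) over glass fiber in a tip at 350g for 1 minute. Rinse with 100 µl each of 0.5% formic acid, binding solvent (90% acetonitrile, 20 mM ammonium formate, pH 3), 200 mM ammonium formate and water. Equilibrate twice with binding solvent.

Dissolve the dried sample in 10 µl of 200 mM ammonium formate, add 90 µl of acetonitrile, and load. Wash with 100 µl of binding solvent, then elute twice with 100 µl of 50% acetonitrile containing 0.2% acetic acid.

Put the remaining three quarters through this tip, dry and redissolve them, and inject again before committing six weeks to culture.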